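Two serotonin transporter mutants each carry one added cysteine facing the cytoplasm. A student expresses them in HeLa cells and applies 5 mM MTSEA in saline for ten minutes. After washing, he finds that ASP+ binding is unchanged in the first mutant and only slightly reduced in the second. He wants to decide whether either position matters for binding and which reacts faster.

1. Do these data show that modification is nearly harmless?

They do not. Observed inhibition equals the fraction of transporters modified times the fractional loss caused by modification. MTSEA is called permeant, but in intact cells it may modify almost no cytoplasmic cysteines, even at 5 mM. A modification that abolishes binding could therefore look harmless.

2. Which experiment should come next?

He should cross a digitonin series, from zero to past 25 μg/mL, with five-minute exposures to 1 μM through 5 mM MTSEA. After washing, he should measure specific plasma membrane binding relative to cells given the matching digitonin dose alone. The right dose is the lowest at which inhibition is maximal and control binding remains clearly measurable. Uptake cannot serve as the readout because permeabilization collapses it.

3. When can he compare the positions?

He can compare them once detergent no longer limits inhibition and the parent construct proves much less reactive. Each rate constant is then ln(2)/(t × IC50), using seconds and molar units. Even complete inhibition would not prove that a residue touches substrate.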